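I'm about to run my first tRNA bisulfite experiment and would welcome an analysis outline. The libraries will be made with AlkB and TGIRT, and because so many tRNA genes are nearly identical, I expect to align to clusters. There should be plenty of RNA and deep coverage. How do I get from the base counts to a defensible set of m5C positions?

Start by recording which base each expressed member of a cluster encodes at every candidate position. Pooled counts hide this, and a C read need not come from cytosine. Misread uridine is the leading explanation for retention at position 20 of zebrafish Met-CAT, so take the precaution whatever your organism.

Where all members have C, score C/(C+T), watching for poor conversion in stems and over-trimmed leading Ts. Where C and U are mixed, hold back the call. Don't divide by the C-encoding share either, as that would amplify any artefact.

To trace those sites, split your RNA into untreated, AlkB-only and AlkB-plus-bisulfite libraries. First try sorting reads by other differences between members that survive conversion. Never sort on the queried base or any C/T difference. Then count Cs in each group.

If U members read as C without bisulfite and are the only ones showing C after it, report an artefact. If C members keep their C while nearby cytosines convert, check for leftover m3C and validate independently. If the reads won't sort, report unresolved C retention.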